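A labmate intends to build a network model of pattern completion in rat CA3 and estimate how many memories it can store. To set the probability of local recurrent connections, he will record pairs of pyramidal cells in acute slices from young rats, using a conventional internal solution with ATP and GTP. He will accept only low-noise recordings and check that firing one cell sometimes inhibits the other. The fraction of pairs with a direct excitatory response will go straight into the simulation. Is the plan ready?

The plan would feed the model a connection probability that is several times too low. In this preparation, ATP and GTP in the pipettes cause most pyramidal-to-pyramidal connections to go undetected. He would probably obtain less than 1%, and his estimate of memory capacity would inherit the error.

Neither quality check protects him. Low noise cannot expose a synapse that is already silent, and disynaptic inhibition occurs about as often with the nucleotides as without them.

He should drop Mg-ATP and Na2-GTP together, with no substitute ions, and collect sequential pairs at 33–35°C. He should plan on hundreds of pairs, expect roughly 4% to be connected, and keep an eye out for the slow decline in responses that such a solution can produce.

Even this count appears to leave some connections out, so the model should treat it as a floor. Running the simulation at that value and at higher ones will show how much his conclusions depend on it. Change the internal solution before he collects any data for the model.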